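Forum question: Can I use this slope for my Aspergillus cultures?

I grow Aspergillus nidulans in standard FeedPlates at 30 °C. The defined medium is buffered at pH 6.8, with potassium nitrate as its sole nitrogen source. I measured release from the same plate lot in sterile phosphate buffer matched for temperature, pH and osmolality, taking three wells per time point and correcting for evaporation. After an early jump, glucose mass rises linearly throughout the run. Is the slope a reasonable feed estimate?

Best answer: Your only nitrogen source is potassium nitrate, which does not reduce glucose delivery from these plates. So yes, use the slope.

A matched buffer becomes misleading when the culture medium contains ammonium and the buffer does not. With the standard matrix, around 20 mM ammonium or more lowers measurable delivery by about half. Neither of your recipes contains ammonium, and you have already matched the other known influences, namely temperature, pH and osmolality. Halving your figure would introduce an error.

Fit your existing points to m = v × t + m0, with m in milligrams per well and t in hours. Let the intercept float, because the early jump is real glucose that the fungus receives. Report v as the feed rate, and use the whole expression for cumulative supply within the period you measured. State the plate type and calibration conditions alongside it.

As with any fed-batch culture, call it glucose-limited once residual glucose is close to zero and oxygen transfer has dropped to a low plateau after the initial batch growth.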